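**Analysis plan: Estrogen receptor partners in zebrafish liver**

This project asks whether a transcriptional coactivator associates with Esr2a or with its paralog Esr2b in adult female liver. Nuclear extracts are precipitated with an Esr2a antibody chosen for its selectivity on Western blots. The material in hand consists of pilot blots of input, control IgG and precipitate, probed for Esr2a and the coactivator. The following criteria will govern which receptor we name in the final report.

Because blot selectivity and clean IgG lanes cannot exclude capture of native Esr2b, we will precipitate wild-type and esr2a-knockout extracts identically. All input, IgG and IP lanes will be probed for the coactivator and, selectively, for each receptor, even if Esr2b appears absent from the inputs.

We will score recovery as Esr2a-dependent if Esr2b and the coactivator are missing from the knockout IP but remain in its input. If both persist above IgG, we will report the receptor as unresolved, without excluding Esr2a, and repeat with another antibody validated by knockout IP.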